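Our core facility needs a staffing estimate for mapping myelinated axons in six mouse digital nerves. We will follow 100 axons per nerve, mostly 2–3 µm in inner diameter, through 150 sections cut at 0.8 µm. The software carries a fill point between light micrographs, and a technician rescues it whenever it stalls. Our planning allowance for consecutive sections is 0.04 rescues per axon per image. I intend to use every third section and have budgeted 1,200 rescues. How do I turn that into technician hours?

Correct the rescue count first, because your allowance only applies at 0.8 µm. With axons under about 4 µm, slight shifts and shape changes readily displace the seed, and wider gaps raise the failure rate enough to outweigh the saving in images.

Using every section gives 600 × 150 × 0.04 = 3,600 rescues. Without a pilot, multiply that total by about 1.35 for every second section or 1.45 for every third. Your current plan therefore implies roughly 5,200 rescues, over four times your budget. I would use every section and plan for 3,600.

These factors are thinly supported and may not transfer to your software. Have the technician follow one representative set of axons along a short stretch at all three spacings, counting total stops and timing the repairs. A geometric estimate from axon tilt cannot replace this check.

Then calculate hours as rescues × minutes per rescue ÷ 60. If each takes half a minute, full sampling needs 30 hours. Add time for imaging, alignment and checking for silent jumps between axons.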